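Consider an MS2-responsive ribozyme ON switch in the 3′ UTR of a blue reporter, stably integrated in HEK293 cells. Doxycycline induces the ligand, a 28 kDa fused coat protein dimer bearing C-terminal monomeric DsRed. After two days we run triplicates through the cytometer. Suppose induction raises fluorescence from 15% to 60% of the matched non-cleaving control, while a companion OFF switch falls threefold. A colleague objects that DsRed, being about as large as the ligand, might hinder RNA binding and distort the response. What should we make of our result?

We should conclude that the ON switch responds to the ligand, with a fourfold rise in output that reaches 60% of the non-cleaving ceiling. For our colleague's objection to overturn that, DsRed would have to block the RNA-binding surface or create the response by some other route. Size alone tells us little about obstruction, since the coat protein binds its hairpin through a broad beta sheet and is routinely used with fluorescent proteins attached. More directly, hindered binding would push both switches towards no response, yet we see a fourfold rise in one and a threefold fall in the other.

The opposite directions also argue against a general effect of doxycycline, expression burden or red fluorescence leaking into the blue channel, each of which would move both reporters the same way. We therefore read the result as the switches working as designed. Ligand binding suppresses cleavage in the ON switch and preserves its transcript, while it promotes cleavage in the OFF switch and lowers expression.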